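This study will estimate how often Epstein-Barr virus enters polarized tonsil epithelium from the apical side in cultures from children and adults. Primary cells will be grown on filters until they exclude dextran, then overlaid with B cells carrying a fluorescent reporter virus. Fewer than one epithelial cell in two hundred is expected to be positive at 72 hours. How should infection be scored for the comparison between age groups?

Each positive will be located before it is counted, since rare positives can lie above sealed tonsil monolayers and bulk counts would assign them to the sheet.

**Scoring.** Filters stained for nuclei, ZO-1 and CD45 will be imaged confocally from the membrane to beyond the highest cell. CD45-positive cells will be excluded. An analyst will define the monolayer without the reporter channel, then classify positives in XZ and YZ as integrated (sharing the junctional belt), overlying (above it, with monolayer beneath) or ambiguous.

**Outcome.** Groups will be compared on the percentage of integrated cells that are positive. The other classes will be tabulated separately.

**Origin.** Overlying cells may predate exposure, but expulsion of infected cells, known in airway cultures, would make the integrated count an underestimate. We will therefore examine unexposed filters, 24- and 48-hour filters, and apical washes.

**Decision.** If positives appear within the sheet first and above it or in washes later, displaced cells will be reported as likely entry events. Otherwise, they will stay outside the entry estimate.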